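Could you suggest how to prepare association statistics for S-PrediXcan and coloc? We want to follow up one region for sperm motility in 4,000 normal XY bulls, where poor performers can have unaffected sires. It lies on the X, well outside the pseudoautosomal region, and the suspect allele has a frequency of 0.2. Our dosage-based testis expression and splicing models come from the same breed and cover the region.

A defect that passes unseen through parents raises the question of whether counting copies describes its effect. When one copy does nothing and two do harm, the many unaffected carriers flatten a fitted line. A recessive autosomal allele at your frequency would keep only a third of its chi-square signal, and you would do better to feed both tools recessive statistics, even with dosage models.

That dilution needs heterozygotes among the animals measured. Your bulls have one X, and this region has no partner on the Y, so there are only two genotype classes. Additive and recessive codings compare the same two groups and give the same P value.

Fit the ordinary additive mixed model with a genomic relationship matrix, align effect alleles with the prediction weights, and pass the region's unthresholded statistics to both programs.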